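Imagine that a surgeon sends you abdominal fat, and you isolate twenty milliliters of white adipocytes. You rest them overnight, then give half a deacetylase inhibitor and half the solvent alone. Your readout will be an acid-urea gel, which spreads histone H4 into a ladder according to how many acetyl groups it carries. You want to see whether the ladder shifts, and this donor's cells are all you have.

Most of you would start by making nuclei. With these cells, that could leave you a third to a half of the protein you might have had, and your faint rungs would vanish. A gel suffers from that loss just as a mass spectrometer does. And what were you cleaning away? Mostly oil, which floats off anyway.

So let the acid come first. Drain each portion, add 0.33 molar sulfuric acid, trying an equal volume, and immediately Dounce five times. Ten minutes at 250 g brings up the oil. Skim it, and keep everything underneath, pellet included. Mix that, rotate it for two hours at four degrees, then spin it cold for an hour at 100,000 g. Precipitate the supernatant with 25 percent trichloroacetic acid. Most nonbasic proteins stayed behind with the debris, so your product is largely histone.

This hasn't been widely tested, so blot for your histone in extract and unextracted cells, with the same number of cells represented in each lane. Similar signals tell you that little went missing.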